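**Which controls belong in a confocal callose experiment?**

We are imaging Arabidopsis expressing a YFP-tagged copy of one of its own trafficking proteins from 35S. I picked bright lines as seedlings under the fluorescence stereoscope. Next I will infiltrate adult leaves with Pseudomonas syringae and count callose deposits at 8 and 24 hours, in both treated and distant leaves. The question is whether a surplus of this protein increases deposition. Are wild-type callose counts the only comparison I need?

**Accepted answer**

You also need to show that the surplus exists where and when you count. A day's infection may leave 35S output reduced, unchanged or increased, and distant leaves need not follow infiltrated ones. Seedling brightness can therefore mislead either way. YFP also misses the native gene, whose induction can bring wild-type transcript up to your lines' level.

Take wild type and at least two independent lines, including untreated controls and mocks for each time. Harvest at 8 hours, 24 hours and once between 14 and 20 hours. Image half of each leaf and freeze the rest, keeping infiltrated and distant leaves apart.

Run qPCR and immunoblots that detect tagged and untagged forms, using non-35S references you have shown to be stable during infection. For each tissue and time, calculate:

- Retention = infected transgenic / mock transgenic.
- Overexpression = infected transgenic / infected wild type.

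Only claim a surplus where the second ratio supports it. Published evidence is patchy and differs between labs for unknown reasons, so check how your particular construct responds.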